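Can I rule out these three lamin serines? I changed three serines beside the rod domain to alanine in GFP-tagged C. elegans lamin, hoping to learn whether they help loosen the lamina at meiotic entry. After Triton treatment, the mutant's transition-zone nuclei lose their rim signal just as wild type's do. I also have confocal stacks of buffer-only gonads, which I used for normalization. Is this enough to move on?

Not yet. The remaining sites may permit extraction even when lamin fails to move normally into the nuclear interior, so make your buffer-only gonads a main readout. In one equatorial plane per nucleus, use mean intensities to calculate Q = (rim − background)/(interior − background). For each gonad, divide mean transition-zone Q by mean mitotic Q to get D. Compare genotypes directly, with gonads as replicates. Wild type should fall below 1. If your mutant sits closer to 1, those serines contribute despite normal extraction. No cutoff is established, so judge against your own wild type.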